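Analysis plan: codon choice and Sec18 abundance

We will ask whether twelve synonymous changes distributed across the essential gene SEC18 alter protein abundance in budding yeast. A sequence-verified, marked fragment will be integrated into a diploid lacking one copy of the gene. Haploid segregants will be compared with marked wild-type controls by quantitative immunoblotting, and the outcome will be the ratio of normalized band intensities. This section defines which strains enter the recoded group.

Most analysts would first admit every marker-positive, PCR-positive segregant. Those tests establish only marker location. In this yeast, one multisite CDC24 fragment design passes both while yielding haploids lacking one or both substitutions nearest the 5′ end, although extension to SEC18 isn't established.

We will therefore sequence each haploid's entire allele from genomic DNA and compare it with the construct. After repeated losses, we will try a centromeric plasmid, with a same-vector wild-type control, and sequence those haploids also. Only strains showing all twelve changes will count as recoded.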